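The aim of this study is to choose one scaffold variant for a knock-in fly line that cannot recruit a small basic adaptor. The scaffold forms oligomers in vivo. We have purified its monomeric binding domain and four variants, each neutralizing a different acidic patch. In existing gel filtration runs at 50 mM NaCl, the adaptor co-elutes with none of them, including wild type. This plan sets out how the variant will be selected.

The existing runs will not be used for ranking, because loss of binding cannot be scored until wild type binds. A charged contact deprived of avidity may survive a column at 5 mM NaCl yet mostly separate at 10 mM.

All proteins will therefore be dialyzed into 20 mM HEPES, 5 mM NaCl, pH 7.2, which will also be the running buffer. Each domain will receive a twofold molar excess of adaptor, stand for five minutes on ice, and be injected only if no precipitate forms.

The endpoint will be co-elution on SDS-PAGE relative to single-protein runs. A missing free adaptor peak will not count, since the adaptor may adsorb. That loss is acceptable, and a high-salt wash and full re-equilibration will follow each run.

Because the starting concentration rests on little evidence, wild type will also be tested at 10, 20, 50 and 150 mM. A variant will advance only if it loses co-elution where wild type retains it, and also binds more weakly by microscale thermophoresis in running buffer with 0.05% Tween 20. Physiological relevance will remain for the flies to establish.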